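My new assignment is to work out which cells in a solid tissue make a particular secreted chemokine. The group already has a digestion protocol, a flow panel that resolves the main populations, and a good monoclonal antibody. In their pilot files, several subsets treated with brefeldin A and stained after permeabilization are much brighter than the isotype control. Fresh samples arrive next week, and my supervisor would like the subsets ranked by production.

The usual approach would be to repeat the pilot and rank by brightness, but that counts chemokine stuck to the outside of a cell as though the cell had made it. Brefeldin A does not strip off bound ligand, and the isotype is no help because the antibody is recognizing its true target. Surface protein can survive digestion and supply over half of a subset's signal, enough to reorder my ranking.

I will keep brefeldin A present through digestion and incubation, for about four hours altogether. Then comes the step that matters most, which is splitting every sample. One aliquot gets the antibody while cold and intact, and is fixed and permeabilized afterward. The other gets it after permeabilization. I need the same antibody, concentration and cytometer settings for both, with a background control for each.

From background-subtracted medians, I will calculate two values for every subset in every sample. Internal signal is total minus surface, and surface fraction is surface divided by total. Fixation changes staining, so both are rough. To check them, I will cover surface epitopes with unlabeled antibody of the same clone before staining internally.

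I will rank on internal signal. Since even that could include endocytosed protein, I will also sort the subsets for qPCR. Before naming a main source, I must look at the other compartments, including endothelium.

A subset earns the label of producer when internal protein and transcript agree. If its signal is mostly external and its transcript scarce, I will suggest capture, without claiming that it makes none or that I know the supplier.

The evidence for subset-specific capture is thin, and this subtraction is not a validated correction, so I need our own surface fractions. If they are negligible, the worry largely disappears. Meanwhile, I will describe the pilot as positive staining in an assay that cannot separate synthesized from surface-bound protein.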